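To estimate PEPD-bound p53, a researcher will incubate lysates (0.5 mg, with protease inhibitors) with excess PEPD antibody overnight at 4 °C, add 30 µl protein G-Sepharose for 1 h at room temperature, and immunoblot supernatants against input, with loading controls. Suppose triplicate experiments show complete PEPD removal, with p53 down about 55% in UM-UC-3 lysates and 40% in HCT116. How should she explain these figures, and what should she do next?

Let's start with what immunodepletion assumes: a protein stays soluble and intact unless the antibody removes it. That suits robust proteins, whereas p53 unfolds and aggregates fairly readily, especially when mutated, as in UM-UC-3. Loading controls would miss such selective loss. Could it explain everything? We would need to lose around half the p53 during a cold incubation with inhibitors and one hour at room temperature. Some background is plausible, but that much is unlikely, particularly for wild-type p53 in HCT116. It could, however, account for the 15-point gap between the lines.

We also need to remember that p53 forms tetramers, so one PEPD contact can remove four subunits. That limits claims about direct contacts, but all four still belong to a PEPD-containing complex.

Our likeliest reading is therefore that roughly 55% and 40% of extractable p53 is associated with PEPD, directly or indirectly, subject to background correction. These figures say nothing about what fraction of PEPD carries p53. Next, she should run matched control IgG and beads through the same incubations, calculate depletion against that supernatant, and confirm that the missing p53 is recovered specifically on the anti-PEPD beads, using detection that avoids the similarly sized IgG heavy chain.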